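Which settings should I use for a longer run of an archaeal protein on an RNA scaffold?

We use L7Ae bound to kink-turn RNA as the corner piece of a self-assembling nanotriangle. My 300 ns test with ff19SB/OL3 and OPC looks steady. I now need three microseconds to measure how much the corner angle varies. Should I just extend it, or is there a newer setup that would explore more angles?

Extend it with replicas, and add matched runs using ff14SB/OL3 in SPC/E. Kink-turns depend on 2′-OH tertiary contacts, and OPC can disrupt intricate folds and protein-RNA interfaces late in a run. Evidence on interfaces is slim, so plot both kinds of contact alongside your angle throughout. Widening that accompanies lasting contact loss in just one setup is suspect.

Stay with fixed-charge water. The newer polarizable O3P can disorganize ff19SB proteins in RNA complexes within hundreds of nanoseconds. Compact ones may survive, but inspect loops and termini before crediting any added motion.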